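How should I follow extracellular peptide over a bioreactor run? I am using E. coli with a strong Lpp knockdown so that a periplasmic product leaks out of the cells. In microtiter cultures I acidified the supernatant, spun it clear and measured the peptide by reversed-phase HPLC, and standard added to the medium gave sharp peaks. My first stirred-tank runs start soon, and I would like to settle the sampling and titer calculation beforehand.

**Top answer:** Make Tricine SDS-PAGE of whole supernatant your main assay until HPLC has proved itself on real tank samples. With strong knockdown in a reactor, acid treatment and HPLC can read close to zero even when there is enough peptide for an obvious Coomassie band. The likely reason is that it sits in shed outer membrane vesicles, which withstand acid but dissolve in hot SDS.

Neither of your checks covers this. Added standard is already free, so it needs no extracting. Plate cultures can assay correctly when tank cultures do not, perhaps because the tank medium's additional magnesium and calcium stabilize vesicles.

Each time you sample, spin out the cells and set aside untreated supernatant. Acid precipitation, filters and ultracentrifuges can all take vesicles away. Heat the supernatant in SDS sample buffer and run a few dilutions on a Tricine gel, such as a 10–20% gradient. Always include a ladder of known peptide amounts, plus a sample from before induction to spot host proteins at the same position.

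Stain with Coomassie and read the full-length band only, using dilutions where the standards respond linearly. Then calculate:

Supernatant titer (g/L) = µg in band ÷ µL of original supernatant loaded

Broth titer = supernatant titer × liquid volume fraction

Inject matching early, middle and late samples, and accept HPLC only if all agree within replicate error. If the band is there and the peak is not, quote the gel, with immunoblot or mass spectrometry to settle doubts about identity. Raised supernatant OmpA relative to a no-knockdown control, with little DNA released by lysis, points to vesicles, and electron microscopy can confirm them.

Compare again after changing medium, scale, knockdown or extractant, urea included. Gels are less precise and can exceed recoverable yield. Enclosure is an inference from one peptide and host, and HPLC may well pass, particularly with weak knockdown.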